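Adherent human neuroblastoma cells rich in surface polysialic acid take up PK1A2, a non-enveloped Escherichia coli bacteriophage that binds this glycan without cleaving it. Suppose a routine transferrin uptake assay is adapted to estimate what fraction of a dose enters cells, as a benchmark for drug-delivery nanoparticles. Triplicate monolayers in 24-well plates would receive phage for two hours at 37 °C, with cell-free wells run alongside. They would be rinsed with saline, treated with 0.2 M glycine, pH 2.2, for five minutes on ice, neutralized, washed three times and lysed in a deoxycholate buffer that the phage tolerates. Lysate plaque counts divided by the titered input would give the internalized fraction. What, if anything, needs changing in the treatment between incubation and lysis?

A plaque tells you that an infectious particle reached the lysate, whichever side of the membrane it was on. Your treatment therefore has to remove or inactivate surface phage while sparing those inside.

Free phage should be greatly reduced by the washes, and your cell-free wells will reveal carryover and sticking to plastic. Those wells contain no polysialic acid, though, so they say nothing about phage held on cells.

Would glycine deal with those? Acid stripping works for transferrin because it disrupts a pH-sensitive interaction between one protein and its receptor. PK1A2 has multiple tailspikes gripping a dense layer of long glycan chains, so individual contacts can loosen and re-form without the particle leaving, and it cannot cut itself free. The acid might kill it instead, which would serve equally well, but a non-enveloped capsid may withstand five minutes on ice. Neither outcome is established here. Survivors could also rebind on neutralization, stay through the washes and be released by deoxycholate.

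That could matter a great deal. If 10% of the dose were on the surface and 1% inside, leaving just a tenth of the surface pool infectious would double your estimate. Harsher acid would risk damaging the cells and the phage within them. The more selective route is to remove what the phage is holding. Endosialidase cleaves polysialic acid and cannot reach internal phage while membranes are intact and endocytosis is stopped, although its efficiency in the cold needs checking.

The opposite error is also possible, because phage that enter and are inactivated in endosomes give no plaques. No wash can fix that, so your result will be the fraction recovered as infectious intracellular phage, which may understate entry relative to a nanoparticle label.

I would replace the glycine step with endosialidase digestion in cold, neutral, isotonic buffer, then wash away the released phage and lyse as planned. Check it with cell-containing wells given the same dose at 4 °C, where phage bind but should not enter, processed with and without enzyme. Accept the 37 °C counts as internal once digestion reduces that cold-bound signal to a small fraction of them.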